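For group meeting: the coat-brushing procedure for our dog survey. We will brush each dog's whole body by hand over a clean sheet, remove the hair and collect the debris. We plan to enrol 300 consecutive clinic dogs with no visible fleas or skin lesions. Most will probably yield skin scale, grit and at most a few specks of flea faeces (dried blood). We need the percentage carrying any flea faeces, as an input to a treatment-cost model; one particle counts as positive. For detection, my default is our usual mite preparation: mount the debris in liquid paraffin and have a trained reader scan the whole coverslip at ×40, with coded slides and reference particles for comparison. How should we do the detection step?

With one particle deciding each dog's result, we need to examine all the debris and reliably tell a speck of faeces from everything else. Coded slides take care of reader expectations, and a full scan should find what is under the coverslip. But will a whole dog's debris fit there? If we mount only a pinch, we could easily leave the only speck behind. Extra slides would fix that, although across 300 dogs it could mean a lot of reading.

Then there's recognising the speck. Paraffin suits mites because they have legs and mouthparts to identify them by. An intact coil of flea faeces is fairly distinctive too, but brushing may leave only crumbs, and a dark crumb could be soil or pigmented scale. Reference particles help only as far as appearance separates these things. Even a small error rate matters: with fifty dark specks per dog, miscalling one in a thousand would make about 5% of clean dogs positive. Reading more strictly would risk losing real fragments instead.

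So what does flea faeces have that grit doesn't? It's dried blood, which dissolves in water and spreads a red-brown stain. In paraffin it won't do that, so our usual mount removes its most useful identifying feature. On damp white paper, even a small speck should make a halo larger than itself, and we can spread out the entire collection. Could something else bleed the same way? A scab could, but excluding dogs with skin lesions limits that. Coloured soil might smear, though it should stay granular under magnification. And since one stray speck counts, carry-over on the brush matters as well as on the sheet.

I'd therefore replace the paraffin mount. Spread all the debris thinly on coded, damp white filter paper, wait a few minutes, and scan it under low magnification, counting any particle with a dissolving red-brown halo as positive. Fix the reading time beforehand using tiny known faecal fragments mixed with grit, and use a clean brush for every dog.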